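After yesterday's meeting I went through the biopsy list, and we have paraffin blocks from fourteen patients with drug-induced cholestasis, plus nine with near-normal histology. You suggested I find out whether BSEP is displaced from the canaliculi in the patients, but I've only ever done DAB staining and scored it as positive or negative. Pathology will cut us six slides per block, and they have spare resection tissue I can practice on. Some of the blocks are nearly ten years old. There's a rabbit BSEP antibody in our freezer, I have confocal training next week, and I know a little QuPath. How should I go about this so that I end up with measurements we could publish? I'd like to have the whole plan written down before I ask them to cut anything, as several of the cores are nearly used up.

I'd use double immunofluorescence, outlining canaliculi with an independent marker and comparing BSEP there with nearby cytoplasm. Try mouse anti-ZO-1 and anti-CD13 as partners for your rabbit antibody, with CD10 as an alternative. Any can weaken in injured liver, so test them on cholestatic tissue. Avoid MRP2, which can be internalized along with BSEP.

- Optimize on resection tissue first, including an old block. Compare citrate pH 6 with Tris-EDTA pH 9, titrate BSEP from about 1:50 to 1:500, and include single-stain and no-primary controls. Look for crisp canaliculi and negative bile ducts. Put BSEP in far red, where bile and lipofuscin interfere less.
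- Confirm ethics coverage, then request 4 µm sections on charged slides, cut in one sitting and stained within a week or two. Allocate one to the double stain, one to a no-primary control, one to a repeat, one to DAB and two to reserve.
- Mix patients and controls in each batch, and compare block ages between groups, since storage can weaken staining.
- Image coded slides with a 60x or 63x oil objective, one Airy unit, roughly 100 nm pixels and fixed, unsaturated settings. Choose about ten fields per biopsy without viewing BSEP, split between periportal and pericentral zones.
- Where ZO-1 gives two distinct, equally bright tracks, draw perpendicular profiles in Fiji. Divide BSEP in 0.5 µm windows centered on the ZO-1 peaks by that in the next 0.5 µm outward. Omit the center, which can obscure displacement, probably because it samples either lumen or microvilli. This ratio needs validating in human paraffin sections, so make it your primary outcome only if it is consistent in normal practice tissue and lower in cholestatic tissue.
- Otherwise, threshold CD13 in QuPath to define canaliculi, then add a surrounding 1 to 2 µm band and the remaining cytoplasm. Use the canalicular fraction of background-subtracted BSEP, as ratios tolerate variable staining better, though this one can miss modest shifts. Either way, record canalicular width and total BSEP too, because dilation or loss can mimic displacement.
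- Compare one value per patient with a Mann-Whitney test, showing every point and an effect size with its confidence interval.

Fix the marker, primary outcome and exclusion rules with your pathologist and run the whole workflow on practice tissue before any cores are cut. If autofluorescence defeats you, two blinded observers grading the DAB pattern can still give publishable results.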